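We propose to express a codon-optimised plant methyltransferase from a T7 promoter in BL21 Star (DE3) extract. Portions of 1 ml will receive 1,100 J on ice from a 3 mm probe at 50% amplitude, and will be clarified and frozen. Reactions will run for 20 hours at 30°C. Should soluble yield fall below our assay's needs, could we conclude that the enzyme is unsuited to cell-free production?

Reviewer's comment: Rare codons would be the usual objection, but your gene is already optimised. My concern is that a negative verdict would rest on one severe preparation. Past a certain intensity, processing often returns less of the desired product. For instance, lysing dried blood overnight in hot guanidine thiocyanate can erase scarce malaria parasite DNA, for reasons unknown, and so produce a false negative.

Your severe step is 1,100 J/ml, roughly double the optimum for this setup. It lowers extract activity, so you could abandon a workable enzyme. The conclusion would not follow.

Omitting run-off, the warm incubation after clarification, suits this strain at about 540 J/ml. Near your dose, run-off recovers lost activity, even in T7 reactions. Please make 540 J/ml with direct freezing your main preparation. If you retain 1,100 J/ml, hold the supernatant at 37°C for an hour and respin at 12,000 × g before freezing. Recovery may be incomplete, so judge the enzyme on its soluble yield in the gentler extract.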